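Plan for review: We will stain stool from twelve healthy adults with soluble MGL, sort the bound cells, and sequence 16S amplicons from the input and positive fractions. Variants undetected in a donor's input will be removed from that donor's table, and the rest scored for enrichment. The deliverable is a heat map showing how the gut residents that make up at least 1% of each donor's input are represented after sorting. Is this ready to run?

Yes. The step worth a second look is the removal of variants undetected in the input, and it suits this project.

That step costs something when the goal is to discover binders. In human stool sorted with MGL or langerin, some variants show up only after sorting and recur across donors, and cultured strains matching them can bind specifically. A discovery project would list them without scores and test the matching species in pure culture, with sugar and EGTA blocking.

Your heat map, however, covers residents at 1% or more of the input. A variant undetected there cannot qualify. Whether it is a rare cell concentrated by the lectin or stray DNA picked up during sorting, it has no row in this figure.

Proceed as follows:

1. Process input and positive reads through the same quality filtering and variant calling, with your normal contamination checks.
2. For each donor, remove the variants undetected in the input and record the share of positive reads removed.
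3. Convert counts to relative abundances, stating whether the totals were taken before or after filtering. Use the same convention for all twelve donors.
4. Select the variants that reach 1% of that donor's input.
5. Divide each one's relative abundance in the positive fraction by its relative abundance in the input. Every ratio will have a measured denominator.
6. Plot the log₂ ratios, using a separate symbol for residents undetected in the positive fraction.
7. State the abundance threshold in the legend, so that readers know which part of the community the figure describes.

Culturing matches to the removed variants would add nothing to this description of abundant residents. Keep the filter and run the plan as written.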